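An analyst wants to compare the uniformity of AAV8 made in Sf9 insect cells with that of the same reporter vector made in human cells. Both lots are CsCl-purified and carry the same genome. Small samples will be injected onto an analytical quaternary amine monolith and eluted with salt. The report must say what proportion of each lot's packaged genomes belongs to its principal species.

Density reflects composition, whereas retention reflects surface charge. Moving VP1's negatively charged N-terminus outside therefore preserves CsCl banding but can delay elution. That delay depends on magnesium: without it, the populations largely overlap, so integration overstates uniformity.

It follows that both eluents need magnesium. Use 10 mM MgCl₂, since lower levels are unverified for AAV8. Collect and titer the main and late peaks, then calculate main genomes/(main genomes + late genomes). UV areas could mislead because empty capsids also elute late. For insect-derived material, confirm the assignment on intact particles with an antibody against the VP1-unique region.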